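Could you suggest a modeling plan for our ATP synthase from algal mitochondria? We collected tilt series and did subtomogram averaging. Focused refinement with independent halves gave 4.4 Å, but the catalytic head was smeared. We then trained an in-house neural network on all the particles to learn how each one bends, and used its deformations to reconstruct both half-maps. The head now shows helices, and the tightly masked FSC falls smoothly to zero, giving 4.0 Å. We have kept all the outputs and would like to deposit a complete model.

Before building, look at the FSC without the mask. One network supplied the deformations for both halves, so it may have put matching noise into them, whether the images came from tilt series or single exposures. If that noise sits mostly outside the protein, your tight mask hides it. Noise substitution will not settle this, because it corrects correlation caused by masking.

1. Keep the focused refinement of the same particles as your control.

2. From each reconstruction's unfiltered half-maps, calculate one curve with no mask and one with a common tight mask. Per shell, FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²), where F₁ and F₂ are the Fourier coefficients of the halves.

3. Follow the unmasked curves right out to Nyquist, since this decides everything else. An earlier fall than in the masked curves is normal. A high-frequency plateau, bump or rise found only in the network's reconstruction suggests overfitting, so record where it starts. If both reconstructions have it, look for a common cause, such as particles picked twice.

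4. Compare density and local resolution between the maps, treating the head and the rigid portion separately.

5. If the tail stays near zero and the density is better, refine against the new map to its local resolution.

6. If the tail is suspect, distrust detail from its onset onward, despite the reported 4.0 Å. Use the new map only for the head, provided its local resolution is clearly coarser than the onset. Low-pass filter to that local resolution or a little coarser, and fit known or predicted subunits with distance restraints, leaving side chains uninterpreted. Then refine the entire enzyme against the focused map with reference restraints.

7. Confirm that the helices follow the filtered density, and calculate the model-map FSC against the focused map. Report masked and unmasked curves and the map behind each region.

How often this happens is unknown, and a clean curve cannot prove that a map is unbiased.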